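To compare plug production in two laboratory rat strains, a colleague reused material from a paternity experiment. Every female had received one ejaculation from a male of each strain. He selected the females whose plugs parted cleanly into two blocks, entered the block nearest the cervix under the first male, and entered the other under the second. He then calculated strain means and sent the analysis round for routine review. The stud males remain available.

These means should be withdrawn, because a clean parting does not show where one ejaculate ends. In bank voles, the cervical block can contain protein from both males, while the rear block is only part of the second male's plug. If that happened here, the first male was credited with exactly the amount taken from the second. Weighing reveals neither that amount nor how much of the first plug was lost. The vole evidence is limited and supplies no correction factor or mixing rate for rats.

Keep each block's position and mass, and the total. Set both males' masses to missing for these suspected mixtures, exclude them from the individual analysis, and state how many there were. They can still enter a retention analysis, with retention marked unconfirmed if judged by eye.

Most importantly, get the strain comparison from new single matings. Rest each stud for at least a week, pair him with an unmated female, and weigh the plug. Seminal vesicle mass is an alternative if it is first shown to predict single-male plug mass in these rats. Switching to the intact plugs is less secure, since they usually belong to the second male but can be fused.

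If origin itself matters, check it in further matings:

1. For at least 40 days, feed one male a diet with half its lysine carbon-13 labelled, and his rival a matched unlabelled diet.
2. Sample both halves of every block and both ends of intact plugs.
3. Digest with trypsin, run mass spectrometry, and select an abundant plug peptide with one lysine that appears in all samples.
4. Calculate the labelled male's share as H / [r(H + L)], where H and L are the heavy and light peak areas and r is his own protein's heavy fraction. Confirm from single matings that r is about 0.5.
5. Check agreement with other plug peptides.

These shares are local, so multiplying them by total mass will not reliably recover individual masses.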